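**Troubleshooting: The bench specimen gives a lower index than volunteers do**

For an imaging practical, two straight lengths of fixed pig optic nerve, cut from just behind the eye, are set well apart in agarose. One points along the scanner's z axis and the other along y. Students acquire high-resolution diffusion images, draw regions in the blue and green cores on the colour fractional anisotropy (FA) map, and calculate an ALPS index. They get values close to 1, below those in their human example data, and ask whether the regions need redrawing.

**Assessment:** Drawing by colour is sound for this specimen, and a value near 1 is expected.

Colour becomes an unreliable guide beside the ventricles of an intact brain, where left–right fibres thread through the projection and association tracts. They add to Dxx and push the index upwards without obviously altering colour or FA. The remedy there is to draw on a map with voxels blacked out wherever the middle eigenvalue is more than about 1.8 times the smallest.

These samples come from just behind the eye, well away from the chiasm, and their axons run lengthwise. The two pieces do not touch. There is no transverse tract to enter either region, so a crossing mask is unnecessary.

**Action:** Complete the measurement in the normal way.

1. Confirm on the structural image that the nerves still lie along their intended axes. A tilt towards x would mix fast lengthwise diffusion into Dxx.
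2. On the standard colour map, find a section midway along each nerve, away from the cut ends.
3. Keep the students' regions if they lie wholly within the cores. Shift only those that include sheath, agarose or a bubble artefact.
4. Take mean Dxx and Dyy from the blue nerve, then mean Dxx and Dzz from the green nerve.
5. Add the two Dxx values and divide by the sum of the blue nerve's Dyy and the green nerve's Dzz.
6. Record that number as the result.

**Interpretation:** All four terms describe diffusion across the axons. In a roughly cylindrical bundle, water moves about equally in each such direction, so numerator and denominator nearly match. The human values are not a target for isolated, fixed nerve, and the students can accept their answer.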